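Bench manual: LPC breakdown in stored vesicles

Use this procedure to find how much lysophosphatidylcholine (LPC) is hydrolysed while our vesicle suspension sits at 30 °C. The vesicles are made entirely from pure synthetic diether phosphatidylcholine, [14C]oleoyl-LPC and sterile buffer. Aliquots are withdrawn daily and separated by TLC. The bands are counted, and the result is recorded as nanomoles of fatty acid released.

1. Keep the LPC dose specified for the suspension. Matching an endogenous pool matters in biological membranes, where excess LPC may alter the balance between enzymatic routes. These vesicles contain neither enzymes nor native LPC.

2. Subtract the time-zero fatty acid dpm from each reading, because the stock may already contain some breakdown product.

3. Divide by the stock specific activity in dpm/nmol. No dilution correction is needed, since all the LPC came from that stock.

4. Scale for aliquot volume and plot nanomoles against time, so that the initial slope gives the hydrolysis rate.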